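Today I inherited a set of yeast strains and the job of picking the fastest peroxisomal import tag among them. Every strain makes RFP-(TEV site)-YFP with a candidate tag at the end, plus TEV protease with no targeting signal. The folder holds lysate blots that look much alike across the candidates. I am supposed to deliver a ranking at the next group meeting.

My first instinct is densitometry, but that assumes imported reporter is safe. Is it? Pex5 delivers folded cargo along with whatever is bound, so the protease could come too and finish cutting inside. I can't prove that happens, but tags about tenfold apart in import before cleavage could then give identical bands. A lysis control or an import-deficient strain wouldn't rule it out.

I need something that remembers the order of events. RFP does, since it only reaches peroxisomes if it enters before losing its tag.

So I'll book the confocal. With reporter held steady, I'll span a hundredfold in protease, plus zero, checking that YFP stays in spots and that RFP does too at zero. At a common dose with measurable red in spots and cytosol, I'll mask on YFP and take B, the background-subtracted ratio of mean spot RFP to mean cytosolic RFP.

I'll rank by the fraction imported first, f = Bv/(Bv + 1 − v), highest being best. The peroxisomal volume fraction v is only roughly 0.0085, so I'll grow everything identically and quote round numbers.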